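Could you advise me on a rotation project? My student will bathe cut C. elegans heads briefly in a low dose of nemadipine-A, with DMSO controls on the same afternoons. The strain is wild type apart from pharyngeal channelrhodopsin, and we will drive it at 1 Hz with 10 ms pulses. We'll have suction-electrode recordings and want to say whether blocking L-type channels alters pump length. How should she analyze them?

The usual score, E-to-R, can show nothing under your conditions, although nemadipine-A visibly prolongs contractions in intact paced worms. Measuring to r, the later spike from terminal bulb repolarization, may reveal the effect, though the evidence is thin. Findings vary between laboratories, so have her test this on her own recordings. She should hand-score E-to-R and E-to-r on identical pumps, without knowing the treatment, and leave unclear r spikes as missing. If the drug shifts the gap between R and r, report both durations. If r cannot be read, film the grinder.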